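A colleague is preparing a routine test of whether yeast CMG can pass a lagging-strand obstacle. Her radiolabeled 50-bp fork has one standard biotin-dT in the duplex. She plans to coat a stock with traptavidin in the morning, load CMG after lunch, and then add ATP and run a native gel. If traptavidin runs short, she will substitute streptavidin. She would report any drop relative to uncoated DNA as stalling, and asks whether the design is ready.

Most people would coat the stock first, since that makes occupancy easy to verify. On this fork, however, doing so can cost about half the unwinding, because traptavidin is present while CMG loads. She could report stalling that never occurred. The protein probably gets in the way of CMG binding, although an unproductive bound state has not been excluded. Changing the order removes the inhibition whichever is true.

She should begin with a pilot gel shift to find how much traptavidin saturates the fork and how long it takes. For the assay, she should incubate 5 nM uncoated fork with 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C, and only then add traptavidin. An equal volume of 5 mM ATP mix containing excess free biotin starts the reaction, which runs for 10 minutes at 30°C.

The new order requires evidence that the obstacle bound in time. She should run a matching reaction without free biotin, in which late binding remains possible. Equal bound fractions show that traptavidin was attached before unwinding. Her radiolabel belongs on the biotinylated strand, and the same gel should compare no traptavidin, traptavidin first and CMG first.

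The proposed substitution also needs attention. In free biotin, streptavidin leaves internal biotin-dT in a duplex without help from any helicase, so apparent bypass could simply be unwinding of vacated forks. It stays on single strands, making them a misleading control. She should use a PEG4 spacer if she switches. With either protein, she should challenge the helicase-free duplex for 10 minutes at 30°C and change the attachment if it comes off.

Inhibition in both orders would call for a single-turnover time course and a melting assay, because duplex stabilization can resemble a steric block. She should revise the design to load CMG first before collecting her data.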